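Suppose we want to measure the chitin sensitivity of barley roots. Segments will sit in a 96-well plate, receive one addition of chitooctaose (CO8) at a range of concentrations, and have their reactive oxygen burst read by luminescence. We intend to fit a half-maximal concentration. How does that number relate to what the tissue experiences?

Each reading reflects the elicitor present over time, which is what was added minus what has been removed, plus any active fragments. A fit against added CO8 therefore describes a steady concentration only if removal is slight.

Medicago truncatula seedling lateral roots remove about half within 10 minutes. There, acetazolamide slows the loss, and it strengthens the burst in primary root segments at 1 µM CO8, possibly by preserving elicitor, possibly by sensitising tissue. Barley needs its own measurement, so follow timed well samples roughly by MALDI-TOF.

If CO8 persists, use no inhibitor. If it declines, try 1 mM acetazolamide for 30 minutes before and then during exposure, against solvent-matched 0.1% DMSO, and sample again.

Before fitting, test clear but submaximal CO8 and flg22 doses, blanks and tissue-free peroxide, each with and without drug at matched pH. If flg22 or peroxide signals shift, or nothing changes, fit without the drug. If only the CO8 burst grows, preservation is more plausible, so fit both conditions and report both midpoints as starting doses.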